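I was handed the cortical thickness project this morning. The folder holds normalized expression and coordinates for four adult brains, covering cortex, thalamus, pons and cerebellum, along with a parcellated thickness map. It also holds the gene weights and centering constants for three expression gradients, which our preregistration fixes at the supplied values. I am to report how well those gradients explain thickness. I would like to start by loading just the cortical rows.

Expression is fairly uniform within cortex, so contrasts with other structures help identify its spatial axes. If I were learning weights by partial least squares against coordinates, I would keep the whole brain until projection, because trimming early could weaken the gradients. But my weights and centering constants are already fixed. Each score in T = XR depends only on that sample's own row, so dropping the pons cannot change any cortical value. I will load the cortical rows, score them, average by parcel and regress thickness on the three gradients.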